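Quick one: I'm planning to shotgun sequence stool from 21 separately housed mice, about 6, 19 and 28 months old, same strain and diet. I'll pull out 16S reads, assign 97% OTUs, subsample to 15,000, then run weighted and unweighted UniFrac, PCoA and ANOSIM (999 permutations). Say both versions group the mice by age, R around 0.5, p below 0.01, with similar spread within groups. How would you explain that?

UniFrac places the OTUs on a phylogenetic tree and measures how much of that tree differs between two samples. The unweighted version uses presence and absence, so it is sensitive to rarer lineages appearing or disappearing. The weighted version accounts for relative abundance, so it mostly follows shifts in common lineages. ANOSIM then ranks the distances and asks whether those between age groups tend to exceed those within them. It uses the distances directly, with PCoA providing the picture.

Could the grouping be a product of choosing UniFrac? That would be a concern if it were marginal or appeared in only one version. Here, two measures that emphasise quite different parts of the community both give a clear result. Neither uses the age labels, and the permutations test whether arbitrary groupings would do as well. Bray-Curtis might give a somewhat different R, but that would not erase the phylogenetic differences you measured.

I would explain it as a real difference in gut community composition with age, involving both which lineages are detected and their relative abundances. An R of about 0.5 indicates moderate to substantial separation with some overlap, and p below 0.01 means that fewer than one in a hundred random relabellings would be expected to separate the mice as well. Similar spread within groups supports a shift in typical composition, as opposed to old mice simply being more variable. Separate housing makes each mouse an independent replicate, while equal depth and the shared strain and diet remove the obvious alternative explanations.

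Age-related changes in immunity, mucus and gut transit are plausible contributors, although these data would not distinguish among them. You can report that faecal community membership and structure differ by age, then use pairwise comparisons and taxon abundances to see which ages and lineages account for it.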